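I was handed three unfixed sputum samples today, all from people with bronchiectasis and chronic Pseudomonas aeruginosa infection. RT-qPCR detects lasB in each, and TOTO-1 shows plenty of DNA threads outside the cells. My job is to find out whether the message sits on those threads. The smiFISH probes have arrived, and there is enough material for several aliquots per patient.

Normally I would hybridise untouched material, but the threads' DNA masks bound RNA, inviting a false negative. I'll first give aliquots 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, with magnesium and calcium, then rinse and probe. I want the lowest dose showing clear signal on continuous threads, since too much dissolves sputum. Scrambled-probe controls get matching digestion, and the untreated aliquot shows the original structure. Evidence in sputum is thin, so I'll check the series in each specimen and compare patients at one shared dose.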